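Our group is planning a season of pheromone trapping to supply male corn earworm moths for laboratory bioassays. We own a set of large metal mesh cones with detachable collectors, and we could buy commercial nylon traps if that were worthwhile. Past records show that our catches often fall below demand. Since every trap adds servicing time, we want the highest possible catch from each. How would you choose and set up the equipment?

Keep your cones, and try dressing them in white cheesecloth before buying anything else. A large metal cone seems the obvious best choice, yet left bare it can catch less than half as much as a white nylon one. Night-flying males apparently locate traps partly by their brightness against foliage.

Prepare the equipment this way.

1. Enclose the outside of the cone in one piece of cloth and the collector in another, so they still come apart. Do not cover the entrance or funnel. Standardize the weave and number of layers.
2. Choose white, or yellow as an alternative, and reject black, gray or green. A grayscale photograph of fabrics lying together in the same light gives a rough brightness ranking.
3. Position the lure centrally in the entrance, and mount the trap where vegetation will not screen it. The usual entrance height of 1 to 1.5 meters is simply a convention.
4. Fit new cloth whenever the old cloth darkens.

Then let a local comparison settle the purchase.

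5. Borrow a few nylon traps and lay out several blocks, each containing a wrapped cone, a bare cone and a nylon trap, all identically baited.
6. Advance each trap one position nightly until it has occupied all three, and repeat the cycle.
7. Express every catch as a fraction of that night's block total, so that heavy flights do not dominate. Judge the designs on these fractions, the actual counts and moth survival.

Expect wrapping to help, but budget for a modest improvement, since severalfold gains are possible but unreliable. Wrapped cones may also outcatch nylon, perhaps by about double, although the evidence for that is thin and your blocks will be the better guide.

Watch the yields after deployment, as traps standing alone may behave differently. Test afresh for any other species, and recalibrate spray thresholds that were set with bare traps.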